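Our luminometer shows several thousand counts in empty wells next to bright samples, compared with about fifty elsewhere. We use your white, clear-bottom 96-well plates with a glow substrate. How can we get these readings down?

This is most likely light from the bright wells traveling through the clear plate bottom. Read in solid, opaque white plates, transferring the lysate if you need clear bottoms for culture. White backing tape may help, but it won't stop light spreading within the clear base.

Also check that the reader's height and aperture suit the plate, and leave an empty well between bright and dim samples. For very bright samples, dilute the lysate or use solid black plates, which sacrifice signal for much less crosstalk.

To confirm, read one bright well surrounded by dry wells in each plate type. Counts that fall with distance indicate crosstalk. If the dry neighbors stay near fifty in your current plate type, look for splashing during dispensing or shaking, and slow those steps.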